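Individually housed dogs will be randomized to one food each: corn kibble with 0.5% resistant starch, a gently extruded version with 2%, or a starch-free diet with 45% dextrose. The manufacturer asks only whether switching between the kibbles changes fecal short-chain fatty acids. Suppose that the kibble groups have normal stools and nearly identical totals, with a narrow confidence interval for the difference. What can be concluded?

Low power often undermines a null result, but the narrow interval answers that objection. The design does include a heavily substituted control, whose side effects could distort any contrast made against it. So much dextrose can cause diarrhea, probably osmotically, and the accompanying low fatty acids can make starch appear beneficial. This is not found everywhere, and that group's stool records should be checked to see whether it applies.

To mislead, however, that group must enter the comparison. The manufacturer's question involves only kibble-fed dogs, which never eat the sugar diet, so the answer is the same either way. Take the direct contrast at face value, and report that switching between these kibbles makes little or no difference to total fecal fatty acids.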